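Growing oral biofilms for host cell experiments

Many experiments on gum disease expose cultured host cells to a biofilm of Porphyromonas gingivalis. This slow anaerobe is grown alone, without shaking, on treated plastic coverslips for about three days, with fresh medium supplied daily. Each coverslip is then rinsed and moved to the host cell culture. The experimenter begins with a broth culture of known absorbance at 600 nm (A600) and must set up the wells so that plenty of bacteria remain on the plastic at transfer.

Dilute the inoculum to a final A600 of 0.01. Seeding at 0.1 to 0.3 seems safer for a slow grower, but it can reduce or even prevent biofilm formation. A light inoculum establishes well despite daily feeding.

Wash a 48-hour anaerobic culture once in PBS and resuspend it in brain heart infusion with hemin and menadione, pre-reduced for at least 48 hours. Calculate stock volume as 0.01 × final volume ÷ stock A600. Incubate anaerobically for 72 hours, replacing about three-quarters of the medium daily, then rinse once, gently, in PBS.

When the medium turns turbid but the coverslip stays bare, try fewer cells before trying more. When the medium also stays clear, check viability and anaerobiosis.

The disadvantage of heavy seeding rests on limited observation of the type strain, and its cause and threshold are unknown. Check it by seeding at 0.003, 0.01, 0.03, 0.1 and 0.3 from three independent cultures. Choose by crystal violet retained after rinsing, minus a medium-only coverslip. Other species and mixed biofilms need their own densities.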